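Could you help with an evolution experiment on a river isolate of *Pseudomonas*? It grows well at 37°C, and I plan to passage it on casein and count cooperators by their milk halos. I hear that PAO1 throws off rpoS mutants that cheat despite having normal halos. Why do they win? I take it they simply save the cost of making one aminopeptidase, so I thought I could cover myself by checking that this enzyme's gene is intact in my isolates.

Counting halos is the standard approach, but it misses these mutants, because clearing does not report the aminopeptidase PaAP. Checking the PaAP gene would miss them too, since their mutation is in rpoS.

In PAO1 on casein, they can reach about a quarter of the population in three weeks. They grow poorly alone, and lack of PaAP is the cause. They also outgrow cooperators when rare, but the reason for that is less secure. The leading interpretation is that they use their neighbours' enzyme while economising on the entire RpoS regulon, a broader saving than you suggest. Releasing functions that RpoS normally holds down may contribute as well.

Your river strain may or may not behave this way, so test both the problem and the screen.

1. Prepare ammonium-free M9 agar with 0.5% N-acetyl-L-glutamate (NAG) and 0.5% sodium pyruvate. Patch around 90 halo-positive isolates from a late passage and, crucially, your own ancestor and its rpoS null.

2. Read after 24 hours at 37°C. Set aside those with scant or no growth as candidates for RpoS loss.

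3. Look for partial mutants among the rest by growing them in liquid NAG for 18 hours from an OD600 of 0.05. In PAO1 these can reach only about 0.2, while wild type passes 1 and nulls scarcely grow.

4. Sequence rpoS in a handful of candidates. Give each 24 hours in M9 with 1% caseinate as sole carbon source, alone and at 1:99 with a cooperator. Match any psdR mutations and include several NAG-positive isolates for comparison. Look for poor growth alone combined with a rising share of the mixture.

Let the controls decide your routine. Adopt NAG alongside milk if it separates ancestor from null, and otherwise qualify your cooperators by rpoS sequence and independent growth on casein.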